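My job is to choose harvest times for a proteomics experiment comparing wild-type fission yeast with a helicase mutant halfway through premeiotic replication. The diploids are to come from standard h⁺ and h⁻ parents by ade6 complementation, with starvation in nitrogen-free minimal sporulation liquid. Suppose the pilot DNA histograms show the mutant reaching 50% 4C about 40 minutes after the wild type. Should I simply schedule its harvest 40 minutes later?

The schedule depends on 50% 4C meaning the same thing in both cultures, and I cannot assume that. Even wild-type diploids of this kind can contain cells that mate or do not express both mating types, probably owing to unstable mat1. Cells that never enter meiosis would hold down my 4C fraction, while fused pairs could raise it. I do not know how common either is in our strains, but they might shift a small lag.

Gating for small cells expressing both map3 and mam1 reporters would distinguish arrest from replication. However, I need fine timing, and my protein extracts will contain the whole culture.

I therefore need both genotypes made from nonswitching H1Δ17 parents, with different antibiotic markers linked to the P and M alleles. I will mate them on malt extract, streak onto yeast extract containing both drugs the next day, and pick double-resistant colonies.

That will not guarantee synchrony. I will repeat the pilot with independent clones, use starved mei3Δ and mei4Δ diploids to mark 2C and 4C, check meiosis by microscopy, and set the harvests from those new curves.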